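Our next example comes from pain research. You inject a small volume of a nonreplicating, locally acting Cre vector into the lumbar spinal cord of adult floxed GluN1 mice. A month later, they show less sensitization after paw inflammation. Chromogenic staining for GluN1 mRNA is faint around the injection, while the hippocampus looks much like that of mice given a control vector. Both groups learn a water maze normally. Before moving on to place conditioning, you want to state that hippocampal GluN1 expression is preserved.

When should evidence like this make you nervous? It should do so when Cre has been active in the region you are calling normal. Each neuron then recombines or escapes on its own. Because chromogenic signal is not proportional to transcript, a crowded cell layer can stay dark even when something like half its neurons have lost their NMDA currents. The rest may be enough to get the animal through a maze. To find that loss, you have to record from cells individually and score each one.

Now ask where the Cre is in our example. These mice grew up without it. They received it as adults, in the lower spinal cord, from a vector that acts locally and cannot replicate. Their hippocampal neurons have never encountered the enzyme, so the process that creates hidden knockout cells has not operated there.

The ordinary reading is therefore the right one. Show the hippocampal sections beside controls processed in the same batch, state that expression is preserved, report the normal maze performance, and start your place conditioning. Hippocampal recordings are unnecessary.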